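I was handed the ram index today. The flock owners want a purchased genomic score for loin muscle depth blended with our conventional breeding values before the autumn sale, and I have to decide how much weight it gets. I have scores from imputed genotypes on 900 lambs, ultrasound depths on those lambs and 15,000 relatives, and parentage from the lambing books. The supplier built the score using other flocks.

The weight depends on the score's genetic correlation with depth, so I need bivariate pedigree REML first. I'm tempted to give a sum of marker effects no residual, but wrong sires and miscalled genotypes add variation that doesn't follow our pedigree. If the score's heritability is 0.5, calling that noise genetic should shrink the correlation by about 30% and distort my weight. I'll therefore estimate both residual variances, plus their covariance, since the scored lambs were scanned. That shrinkage is only a theoretical figure, so I'll also calculate the weight from a constrained fit to see how far it moves.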